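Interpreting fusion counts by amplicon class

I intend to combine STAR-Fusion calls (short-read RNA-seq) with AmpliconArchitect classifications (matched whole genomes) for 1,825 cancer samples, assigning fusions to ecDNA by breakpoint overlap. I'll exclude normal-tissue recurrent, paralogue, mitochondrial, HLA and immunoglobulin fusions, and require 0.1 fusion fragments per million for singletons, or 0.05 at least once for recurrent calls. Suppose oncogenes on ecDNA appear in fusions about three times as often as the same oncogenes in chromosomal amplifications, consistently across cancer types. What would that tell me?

The first thing I'd weigh is whether abundant ecDNA transcripts simply generate more artificial chimeras. To explain a threefold difference, artefacts would have to supply at least two thirds of the ecDNA calls. That is unlikely. Comparing the same oncogenes largely equalizes misalignment, your filters remove the usual offenders, and template switching tends to give scattered, weakly supported junctions away from splice sites, which STAR-Fusion disfavours. Your chromosomal comparators are also often highly expressed. Some false calls will survive, and you can gauge them by looking for DNA junctions joining both partners in the matched genomes, since overlap alone doesn't show that.

Dosage matters more to the interpretation. At 50 million fragments, 0.1 per million is only five fragments, and ecDNA often reaches higher copy number than chromosomal amplification. A real fusion can therefore cross your threshold more readily on ecDNA. This could account for an appreciable part of the excess, although those transcripts would still be real.

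I would read your result as a real association across cancer types: oncogenes on ecDNA yield detectable fusion transcripts about three times as often, most plausibly because ecDNA is both heavily rearranged and highly amplified. It would not by itself show more fusions formed per DNA copy, or that the fusions drive the cancer. To separate the contributions, compare at similar copy number and expression, then see whether breakpoint density explains the remainder, keeping linear, breakage-fusion-bridge and complex chromosomal amplicons separate.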